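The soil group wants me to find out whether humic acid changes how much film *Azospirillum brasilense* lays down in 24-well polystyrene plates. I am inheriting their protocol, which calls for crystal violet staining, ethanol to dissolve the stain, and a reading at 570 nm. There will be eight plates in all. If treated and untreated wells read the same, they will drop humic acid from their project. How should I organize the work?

I should follow the ethanol with acetic acid in a few treated and untreated wells on the first plate. Equal ethanol readings can conceal unequal amounts of dye still stuck in the wells, and repeating the assay would not show it. That happens in robust Pseudomonas biofilms on glass, where growth with low-molecular-weight DNA increases the residue with little change in the ethanol reading. For Azospirillum on polystyrene, I will assume neither that bias nor complete recovery.

Once the ethanol is read, I will drain those wells and look for purple, going ahead even if I see none. Each gets an equal volume of 10% v/v acetic acid for 1 hour, followed by a reading at 570 nm. I will compare groups within each solvent, since solvent affects absorbance, and work out each group's ratio of acid to ethanol readings.

Ethanol is often adequate, and negligible acid readings or matching ratios will let me keep the inherited protocol. With any other result, I will measure both fractions on all eight plates before advising them to drop humic acid.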